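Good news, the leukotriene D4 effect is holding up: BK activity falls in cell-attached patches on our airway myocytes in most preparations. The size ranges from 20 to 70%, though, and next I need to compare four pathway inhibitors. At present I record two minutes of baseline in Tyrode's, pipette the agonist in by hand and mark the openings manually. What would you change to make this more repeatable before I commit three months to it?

Control the membrane potential first. In Tyrode's, patch voltage depends on each cell's resting potential, which LTD4 can shift. Use a 140 mM potassium bath to hold it near zero, with 1 µM nifedipine to limit calcium entry, and confirm that the effect survives. If it disappears, suspect a dependence on voltage or calcium entry.

LTD4 also releases stored calcium, which opens BK and may mask inhibition unevenly. Try holding calcium high with 1 µM ionomycin in 1.8 mM calcium before and during LTD4, checking by imaging that it rises no further. Removing calcium could disable the pathway.

Replace pipetting with steady perfusion of a freshly thawed aliquot, one cell per dish. Record five minutes of stable baseline, then measure NPo in fixed windows by automated half-amplitude detection, blind to treatment.

Spend a week comparing agonist with vehicle, with and without ionomycin, and use the scatter in log NPo ratios to choose the condition and size the study, counting animals as replicates. Then randomize the inhibitors, with an LTD4-only control in every preparation so that unresponsive cells can't masquerade as block.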